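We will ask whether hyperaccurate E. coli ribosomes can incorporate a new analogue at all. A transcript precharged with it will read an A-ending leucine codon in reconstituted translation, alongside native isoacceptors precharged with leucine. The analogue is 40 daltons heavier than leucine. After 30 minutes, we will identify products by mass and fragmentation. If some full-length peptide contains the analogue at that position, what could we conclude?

Comments. Overlap with natural isotope peaks is no concern at a separation of 40 daltons.

The draft does pit unequal readers against one another, and a stronger competitor lowers a weaker one's share. Native tRNAs can take a transcript's codon even on these ribosomes, which discriminate against third-position G:A but permit C:A. Clean codon splitting therefore calls for transcripts throughout, so that the readers are comparable.

For that to mislead, though, the conclusion must depend on the share. You ask only whether incorporation happens at all. An invading native inserts leucine, and cannot create a peptide containing the analogue. The supposed result would mean yes, so proceed with the mixed set.

1. Translate as drafted.
2. Locate the analogue by mass and fragmentation.
3. If it is there, report that the ribosomes accept it, without claiming an efficiency.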